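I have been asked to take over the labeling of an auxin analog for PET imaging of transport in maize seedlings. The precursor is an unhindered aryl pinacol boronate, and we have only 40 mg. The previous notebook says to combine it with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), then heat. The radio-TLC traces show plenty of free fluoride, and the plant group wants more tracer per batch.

My reflex is to double the boronate, but that would drain our stock to compensate for something a different addition order might fix. Letting fluoride meet copper first can give about twice the conversion when precursor is scarce. Perhaps a copper–fluoride complex forms, though that is unproven.

I will dry the activity with 0.75 µmol tetrabutylammonium bicarbonate and redissolve it in 200 µL n-butanol. Next comes about 4.9 mg of copper complex in 100 µL DMA, followed by the part I must not skip: five minutes of stirring at room temperature with no boronate present. Then I will add 7 µmol of precursor in 300 µL DMA, stir at 110 °C for 10 minutes, cool, and quench with 1 mL water.

Support for this is limited to one substrate, so I need replicates of both orders. If it helps, I will keep the stir and reduce copper and boronate together. Before any seedlings get tracer, I also need HPLC co-injection and a protodeboronated standard to check separation.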